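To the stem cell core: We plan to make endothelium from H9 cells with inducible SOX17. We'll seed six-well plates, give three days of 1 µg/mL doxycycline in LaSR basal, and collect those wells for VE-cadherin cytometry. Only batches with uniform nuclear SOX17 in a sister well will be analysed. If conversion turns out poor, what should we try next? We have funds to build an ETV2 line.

Transgene silencing would be most people's first suspect, but your sister-well staining excludes it.

Notice, though, that you would be replacing the driver after trying it under only one regime. A capable driver in unfavourable conditions gives the same low reading as an incapable one, and its replacement inherits those conditions.

For you, that means undisturbed wells and LaSR basal. You could abandon a usable SOX17 line, then pay for an ETV2 line that converts only about 30% in that medium, although it can top 90% in plain DMEM/F12.

Try replating and other base media first. On day 2, make a suspension with Accutase and seed about 18,000 cells/cm² onto laminin-511 fragment, in 5 µM Y-27632 with doxycycline maintained. Collect on day 5, two days after induction ends, when replating alone can lift SOX17 from below 5% VE-cadherin-positive to over 40%. The evidence is mainly from one line, and it is unresolved whether density, contacts, matrix, ROCK inhibition or selection is responsible, so keep unpassaged wells alongside. Run both versions in LaSR basal, mTeSR and plain DMEM/F12, as SOX17 may not share ETV2's preference. Afterwards, if you need CD31, add 25 ng/mL FGF2 from day 2, but do so in replated wells, because it isn't known to substitute for the passage.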